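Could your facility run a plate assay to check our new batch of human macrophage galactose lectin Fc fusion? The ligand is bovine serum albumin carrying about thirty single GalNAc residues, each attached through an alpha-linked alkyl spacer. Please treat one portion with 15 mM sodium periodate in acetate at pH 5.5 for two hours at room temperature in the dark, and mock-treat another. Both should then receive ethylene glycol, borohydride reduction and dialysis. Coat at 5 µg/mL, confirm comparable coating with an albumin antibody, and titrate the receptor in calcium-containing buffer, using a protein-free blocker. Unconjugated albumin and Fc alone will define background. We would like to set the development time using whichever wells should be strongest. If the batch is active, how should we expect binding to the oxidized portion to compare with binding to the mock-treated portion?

Macrophage galactose lectin binds GalNAc by coordinating the sugar's 3- and 4-hydroxyls to a calcium ion. In a single GalNAc attached through carbon 1, both hydroxyls are free, and they form the ring's only vicinal diol. Periodate cleaves the bond between them. Borohydride then reduces the resulting aldehydes to alcohols without rejoining the ring, so each residue that reacts loses the geometry the receptor needs.

The outcome therefore depends on how many residues escape. Periodate can be made fairly selective for sialic acid side chains, but that takes about 1 mM reagent, on ice, for minutes. Two hours at 15 mM and room temperature is sufficient to open sugar rings, particularly at a cis diol such as this one. Nor should the reagent run out. If the conjugate is treated at 1 mg/mL, it contributes roughly 0.4 mM GalNAc, leaving more than thirty periodate ions per sugar. Acetate does not consume the oxidant, and ethylene glycol arrives only afterward. A few residues may survive, but sparse sites offer a dimeric Fc fusion much less opportunity to bind with both arms.

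Other explanations for a difference are well covered. Periodate can oxidize some amino acid side chains and might alter adsorption, but the albumin antibody would reveal a large change in coating. Reduction removes aldehydes that could otherwise capture the receptor covalently. It leaves the mock-treated ligand intact, because a glycoside has no free reducing end. The protein-free blocker avoids introducing glycoprotein ligands, while unconjugated albumin and Fc alone account for binding unrelated to sugar recognition.

An active batch should give strong, saturable binding to the mock-treated portion and greatly reduced binding, probably near the albumin background, to the oxidized portion. The direction is close to certain, although a small residual signal at the highest receptor concentrations would be unsurprising. The assay can proceed as written, with development timed on the mock-treated wells receiving the most receptor and stopped while they remain within the reader's linear range.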